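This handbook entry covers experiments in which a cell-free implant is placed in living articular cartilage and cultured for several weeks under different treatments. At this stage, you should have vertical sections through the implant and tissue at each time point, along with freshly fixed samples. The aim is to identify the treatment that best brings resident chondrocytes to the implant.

1. Inspect the fresh samples, because preparation also damages surfaces.
2. Grade each articular surface blind (0, smooth; 1, lamina splendens shed; 2, moderate erosion; 3, total surface loss), because eroding matrix apparently liberates cells.
3. Count implant cells in that same section, since counts alone can make degrading controls beat protective treatments.
4. Compare treatments unadjusted and at similar grades and times. More cells with more erosion suggests release, whereas more cells without it favors recruitment.
5. Verify the relationship using several animals, because results vary among laboratories and grade matching remains unvalidated.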